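How much can hide inside one observation? In the fish surveys I've been reading about, spotters probably lump distant schools together while logging nearby ones separately. Far-off sightings become scarcer and bigger even when no extra fish are missed.

At hyperexcitable fly synapses, a spontaneous blip taken as one vesicle's signal probably comes from several. Using it as the yardstick undercounts the vesicles released by a stimulus. Both methods enter a group in the books as a single item.

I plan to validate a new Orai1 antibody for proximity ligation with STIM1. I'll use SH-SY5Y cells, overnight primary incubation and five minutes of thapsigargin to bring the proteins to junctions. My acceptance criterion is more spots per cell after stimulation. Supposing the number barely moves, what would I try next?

My spots could be groups too, absorbing newcomers without becoming more numerous. Protein pairs would be the schools or vesicles, and I might reject a good antibody. Merging is conjecture, but enlargement with a flat count does occur. Labs disagree about whether counts rise, so I can't borrow anyone's criterion.

Before changing antibody concentration, I'll run resting and stimulated cells with an established antibody pair. With matched amplification, unsaturated images and a common threshold, I'll extract count, mean spot area and integrated intensity, treating area only as a relative index. I'll name the most dependable measure in advance, then judge the new antibody by it in a fresh run.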